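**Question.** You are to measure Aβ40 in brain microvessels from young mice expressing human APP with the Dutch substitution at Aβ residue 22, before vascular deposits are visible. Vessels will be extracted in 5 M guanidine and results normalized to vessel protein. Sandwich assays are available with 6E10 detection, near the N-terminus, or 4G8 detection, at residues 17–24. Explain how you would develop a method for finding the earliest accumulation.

**Model answer.** Uneven vessel yield is the first difficulty most would mention, but normalizing to protein allows for it.

The less obvious issue is that a variant residue lies in the stretch recognized by one possible detector. Its effect could be anything from negligible to complete loss of binding. Moreover, a detection limit reflects noise, exposure of the epitope and the molecular forms in the sample, as well as affinity. Position alone therefore cannot put two assays in order.

Residue 22 is within the 4G8 site, which invites choosing 6E10 by elimination. If that guess were wrong, the first small rise would be missed and the vessels declared unaffected.

The Arctic substitution, at the same residue, shows why elimination is unsafe. In young homozygous Arctic knock-in brain, the MSD panel using 4G8 is described as more sensitive than its 6E10 counterpart, on slender evidence and for unknown reasons. Dutch is a different substitution and vessels are a different material, so this justifies testing 4G8 without predicting that it will win.

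I would divide one pooled vessel extract between the two assays and dilute serially from about 1:20, keeping guanidine equal in samples and standards. I would select the assay that still quantifies Aβ40 at the highest dilution, provided that it dilutes linearly and recovers a spike acceptably. I would state absolute concentrations only after calibration with synthetic Dutch Aβ40.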